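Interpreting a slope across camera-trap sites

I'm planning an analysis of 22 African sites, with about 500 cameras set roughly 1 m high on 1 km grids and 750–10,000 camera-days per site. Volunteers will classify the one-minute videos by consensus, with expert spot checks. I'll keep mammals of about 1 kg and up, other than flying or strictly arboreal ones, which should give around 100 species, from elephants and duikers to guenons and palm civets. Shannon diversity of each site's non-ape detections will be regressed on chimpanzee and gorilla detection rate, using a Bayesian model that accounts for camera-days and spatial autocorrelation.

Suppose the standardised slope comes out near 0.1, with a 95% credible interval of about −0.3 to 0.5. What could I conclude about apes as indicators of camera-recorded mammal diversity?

That result would give no clear evidence that ape detection rate tracks mammal diversity. A one standard deviation rise in ape detections predicts only about 0.1 standard deviations more Shannon diversity, with anything from a modest negative to a moderate positive relationship remaining plausible.

Could keeping guenons and palm civets, which spend much of their time above the cameras, distort the slope? They would need to contribute a substantial share of detections, with that share varying systematically with ape detection rate. Poorly detected species carry little weight in Shannon diversity, which will mostly reflect frequently filmed ground dwellers such as duikers. The same inclusion rule and camera height also apply everywhere, and your question concerns camera-recorded diversity, to which their visits to the ground properly belong.

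The initial reading therefore holds. You could report that ape detection rate was not a demonstrably useful indicator of camera-recorded mammal diversity across these 22 sites. A strong relationship is unlikely, although the interval is too wide to exclude a moderate one.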